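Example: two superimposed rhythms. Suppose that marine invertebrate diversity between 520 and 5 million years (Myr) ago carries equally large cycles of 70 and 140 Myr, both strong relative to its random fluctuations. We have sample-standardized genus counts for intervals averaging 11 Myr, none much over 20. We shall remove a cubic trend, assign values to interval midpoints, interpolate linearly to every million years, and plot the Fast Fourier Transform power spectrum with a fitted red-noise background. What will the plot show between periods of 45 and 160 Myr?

The plot will show two clear peaks above the red-noise background, one near 70 Myr and one near 140 Myr. Their heights will be broadly similar, although the 140 Myr peak will look wider on a period axis and will probably stand less far above the background, which rises toward long periods.

The record spans 515 Myr, enough for about 7.4 of the shorter cycles and 3.7 of the longer. The two frequencies are therefore nearly four resolution steps apart and will be separated. Their positions will be approximate: without padding, the nearest Fourier periods are about 74 and 129 Myr, with some power spilling into neighbouring values. A cubic bends too few times to absorb much of either rhythm.

Could interpolating uneven intervals create or erase these peaks? Linear interpolation acts mainly as a smoother, and does serious damage at periods of only two or three sample spacings. Here we have about six points per 70 Myr cycle and thirteen per 140 Myr cycle, and even the longest intervals are well under half the shorter period. As a rough estimate, interpolation removes 15 to 20% of the power at 70 Myr and 5% at 140 Myr. It also reddens the noise, which could matter for a marginal peak, but these cycles are strong. Both rhythms will come through clearly.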